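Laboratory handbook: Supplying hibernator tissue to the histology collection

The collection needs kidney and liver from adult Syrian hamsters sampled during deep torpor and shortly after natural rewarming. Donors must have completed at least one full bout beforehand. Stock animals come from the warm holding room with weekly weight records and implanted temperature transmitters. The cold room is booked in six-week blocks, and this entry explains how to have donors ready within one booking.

The usual preparation is cold, short days and unlimited food, but that takes about three months. These hamsters hibernate much sooner when food becomes scarce.

1. Obtain explicit approval for restriction in the cold, including weight-loss and bout-length limits for rewarming and refeeding, because failed arousal can be fatal. Confirm that underfeeding will not confound the histology.
2. House singly at 5 °C with eight hours of light and normal feeding on days 0–20. Shorter acclimation undermines repeated cycling, probably because brown fat needs time to develop. Always supply water.
3. Aim for 115–135 g by day 21, since animals above 140 g often hibernate poorly.
4. Remove hoards, which would defeat rationing, but preserve nests.
5. Feed 10 g on day 21, 5 g on day 22, then 3 g daily. Expect onset near day 31. This schedule rests on one laboratory's experience and the food type is uncertain, so pilot one food.
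6. Log core temperature at least every 90 minutes to confirm spontaneous rewarming.
7. Watch torpid animals for five minutes daily. Undetectable breathing requires immediate veterinary help.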